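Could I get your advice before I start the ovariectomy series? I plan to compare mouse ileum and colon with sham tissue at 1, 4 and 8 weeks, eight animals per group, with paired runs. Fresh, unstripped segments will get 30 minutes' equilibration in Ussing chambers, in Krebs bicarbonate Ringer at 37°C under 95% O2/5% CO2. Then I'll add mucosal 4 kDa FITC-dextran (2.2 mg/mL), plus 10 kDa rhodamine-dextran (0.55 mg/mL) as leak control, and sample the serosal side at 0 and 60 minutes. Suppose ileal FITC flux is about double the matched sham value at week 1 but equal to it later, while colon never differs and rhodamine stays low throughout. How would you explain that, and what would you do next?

Dextran crosses a healthy epithelium mainly between cells. The 4 kDa probe passes through the tight junction leak pathway more readily than the 10 kDa probe, whereas holes or dead epithelium let both through freely. That makes their combination informative.

Excised gut does deteriorate, ileum sooner than colon, so could your doubling have arisen in the chamber? Your tissue spends only 90 minutes there, and warm, oxygenated mouse intestine usually holds up for roughly two hours or more. The paired shams spend the same time in the bath. Ovariectomized ileum would have to break down preferentially, and only at week 1, which should also let rhodamine through. Since rhodamine stays low, breakdown is a poor explanation.

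I would read this as a real, transient increase in ileal paracellular permeability after ovariectomy, with no detectable change in colon. A plausible explanation is that abrupt loss of ovarian hormones loosens ileal junctions, directly or through local inflammation, and the mucosa adapts by week 4. The shams account for the general effects of surgery.

Next I would repeat week 1 with sham, ovariectomy and ovariectomy plus estradiol groups, adding day 3 and week 2 to define the time course. In adjacent ileum, examine occludin and ZO-1 localization, myosin light chain phosphorylation and cytokines such as TNF. If estradiol restores both flux and junction organization, you would have good evidence that estrogen loss drives the change.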